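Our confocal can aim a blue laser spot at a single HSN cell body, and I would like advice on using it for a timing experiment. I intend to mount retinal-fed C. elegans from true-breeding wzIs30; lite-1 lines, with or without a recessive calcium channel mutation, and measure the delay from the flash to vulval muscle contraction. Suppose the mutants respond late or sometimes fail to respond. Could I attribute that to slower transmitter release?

Those lines would leave another explanation open. Two copies of wzIs30 disturb HSN development in some animals, while HSNs look normal with one copy. The support is informal observation at the bench, with no tallies. Aiming the light more precisely does nothing for a neuron that grew abnormally. Your control corrects for this only if the mutant is equally susceptible, which is unsettled, so a wiring defect could appear as a release defect.

Prepare the animals this way:

1. Keep your two transgenic lines, and give each a partner without wzIs30. Every strain must be homozygous for lite-1, and both mutant strains for the channel mutation.
2. At 20°C, mate males from each transgenic line to its partner's hermaphrodites. Repeat this for every session, since selfing brings back homozygotes.
3. Move marker-positive late L4 daughters to retinal plates, leaving some siblings on plates without retinal.

Mount them 24 hours later, set the laser power using heterozygous controls, and measure the delays in heterozygotes of both genotypes at that setting.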